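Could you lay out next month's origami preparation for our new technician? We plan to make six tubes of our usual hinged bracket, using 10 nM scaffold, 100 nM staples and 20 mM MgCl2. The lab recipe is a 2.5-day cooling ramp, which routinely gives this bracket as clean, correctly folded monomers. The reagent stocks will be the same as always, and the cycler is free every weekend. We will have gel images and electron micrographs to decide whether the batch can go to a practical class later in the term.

Use your established ramp.

There is reason to replace a multi-day schedule when it loads an origami preparation with multimers and aggregates. This happens with some multicomponent designs at magnesium levels like yours, and a few hours at just the folding temperatures then gives similar monomer with much less unwanted material. Your bracket, however, already comes out clean and properly folded, and the weekend run costs you nothing you need. You have no aggregation to remove.

Give the technician these steps.

1. Thaw and mix the usual stocks, and check that the staple pool is the complete set for the bracket.
2. Prepare one master mix in your standard folding buffer, with final concentrations of 10 nM scaffold, 100 nM of each staple and 20 mM MgCl2. Allow a little extra for pipetting losses.
3. Divide it among six tubes at your normal volume. Cap them firmly and use the heated lid to limit evaporation.
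4. Start the saved program on Friday, keeping its denaturation step, cooling rates and final hold unchanged.
5. Collect the tubes on Monday, check that their volumes look normal, and refrigerate them.
6. Run equal amounts from each tube on your usual magnesium-containing agarose gel, keeping the gel cool. Include a scaffold-only lane and, if you have some, a previous good batch.
7. Look for a sharp monomer band at the familiar position, with little material above it or in the well.
8. Recover some of that band and confirm the bracket's shape by electron microscopy, since band position alone does not establish shape.
9. Record the stock lots and program name alongside the images.

Once the tubes pass these ordinary checks, pool them, purify and store them as you normally do, and release the batch to the class.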